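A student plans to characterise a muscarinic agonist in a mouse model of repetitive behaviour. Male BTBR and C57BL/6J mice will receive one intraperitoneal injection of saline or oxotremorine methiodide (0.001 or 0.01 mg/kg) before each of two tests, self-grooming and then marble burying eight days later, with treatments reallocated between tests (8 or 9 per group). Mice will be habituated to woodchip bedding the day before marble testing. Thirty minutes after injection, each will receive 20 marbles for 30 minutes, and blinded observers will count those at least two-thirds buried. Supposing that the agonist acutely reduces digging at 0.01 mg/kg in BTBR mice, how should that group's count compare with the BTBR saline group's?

If this comparison misled you despite normal saline counts, the likeliest hidden step would be between less digging and less repetitive drive. Oxotremorine methiodide is permanently charged and enters the brain poorly, so peripheral effects such as gut discomfort or lowered blood pressure could contribute. Marked incapacity seems unlikely at 0.01 mg/kg, and either route to less digging would leave more marbles exposed. This limits claims about mechanism without changing the predicted count.

Further back, the grooming injection might have altered later behaviour or drug sensitivity. To erase the difference, that change would have to be substantial eight days after one small dose. A water-soluble agonist should be long cleared, and any acute receptor desensitisation should have reversed. Reallocation also spreads earlier treatments across the new groups, so carryover is very unlikely to matter.

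The BTBR mice given 0.01 mg/kg should therefore bury fewer marbles on average than the BTBR saline group. Marbles become covered mainly as digging displaces bedding, so fewer of the 20 should reach the two-thirds criterion. The plan is suitable for that comparison, although the count alone will not show where the drug acts.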